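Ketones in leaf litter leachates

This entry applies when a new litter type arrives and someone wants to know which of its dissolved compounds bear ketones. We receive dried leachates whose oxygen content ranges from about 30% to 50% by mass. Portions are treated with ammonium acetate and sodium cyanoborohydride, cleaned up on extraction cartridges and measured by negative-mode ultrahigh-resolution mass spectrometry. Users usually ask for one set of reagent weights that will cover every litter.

Oxygen content differs among these leachates, so fixed weights deliver different doses. Simply adding plenty is unreliable, because labeling can drop by around half at five times the best dose.

1. Calculate oxygen in millimoles as sample milligrams × oxygen fraction ÷ 16. This puts all litters on one scale.
2. Place 2 mg portions in 1 mL of anhydrous methanol under argon. Add 2, 10 or 50 equivalents of ammonium acetate, then respectively 0.4, 2 or 10 of cyanoborohydride after 30 minutes. Bracketing is needed because evidence for the optimum is limited and its cause is unknown.
3. Include replicate reagent-free controls, which reveal native nitrogen compounds.
4. Stir for 48 hours at room temperature. Reserve 168 hours for work where higher conversion justifies losing more carbon.
5. Evaporate, redissolve at pH 2 and extract, working in a hood because hydrogen cyanide may evolve.
6. Select the dose giving both the most nitrogen-containing signal and the most extracted nitrogen. Agreement argues against a mere ionization effect.
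7. Report approximate lower bounds, since conversion is incomplete, and note that aldehydes also react.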